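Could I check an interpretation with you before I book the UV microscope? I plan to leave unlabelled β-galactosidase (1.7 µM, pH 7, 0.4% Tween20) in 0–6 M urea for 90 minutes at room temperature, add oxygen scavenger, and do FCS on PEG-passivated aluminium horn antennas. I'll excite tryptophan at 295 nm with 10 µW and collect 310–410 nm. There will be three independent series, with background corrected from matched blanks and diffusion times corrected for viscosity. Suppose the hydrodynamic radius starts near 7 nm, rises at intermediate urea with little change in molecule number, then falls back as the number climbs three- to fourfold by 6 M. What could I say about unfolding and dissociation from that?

Your two readouts come from the timing and relative size of the fluctuations, which matters because urea will change the tryptophan emission. Unfolding typically shifts the peak from about 330–340 nm to 350–355 nm, still well inside your window, and may change the yield by tens of percent or perhaps twofold. A uniform brightness change cancels from the normalized correlation, so it costs precision without changing the number or diffusion time.

Dimming could matter through background, since a larger background fraction lowers the correlation amplitude and inflates the apparent number. To fake a three- to fourfold rise, however, unrecognized background would have to grow to roughly match the protein signal. Your matched blanks address that, provided they contain the urea, Tween and scavenger. The protein also supplies roughly 260 µM tryptophan, far more than a typical enzymatic scavenger would. If the tetramers merely dimmed and stayed intact, the corrected number would remain flat.

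The other alternative is that the larger radius reflects aggregation. Doubling the radius by forming compact aggregates takes roughly eight tetramers, and even a 25% increase takes about two. That would clearly lower the apparent number, particularly because FCS weights bright particles heavily. A steady number, with viscosity already corrected, favours expansion of the existing particles.

I would book the microscope. That pattern would support expansion or partial unfolding of a largely intact tetramer at intermediate urea, followed by dissociation towards monomers by 6 M. The starting radius suits the native tetramer, and a three- to fourfold rise in number is what mostly complete dissociation predicts. The falling radius needn't imply refolding, because a denatured subunit of about 1,000 residues can be as large as the native tetramer or larger. Describe the transitions as those seen after 90 minutes, since you haven't established equilibrium or reversibility.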